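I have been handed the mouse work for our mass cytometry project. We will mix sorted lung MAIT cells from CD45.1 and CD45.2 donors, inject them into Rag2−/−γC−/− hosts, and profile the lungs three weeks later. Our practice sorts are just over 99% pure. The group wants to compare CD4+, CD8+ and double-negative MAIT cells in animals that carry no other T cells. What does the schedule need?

The few conventional T cells I inject will multiply, so I will give 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on days 2 and 5, then stop. My instinct says this sacrifices two of our three subsets. However, carrying an antibody's target need not mean lasting loss from a population that goes on to expand. This short course should clear the contaminants while leaving eventual MAIT frequency and subset proportions largely unchanged, so all three stay in my analysis. Since the evidence is limited, I will first compare treated and untreated recipients.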